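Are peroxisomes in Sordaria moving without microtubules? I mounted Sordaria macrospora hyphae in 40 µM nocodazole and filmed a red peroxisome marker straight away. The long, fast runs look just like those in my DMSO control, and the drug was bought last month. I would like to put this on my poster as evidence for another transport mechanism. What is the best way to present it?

That poster could claim independence from microtubules that are still there. Yeast-range doses can fall far short in freshly mounted hyphae: Podospora keeps bundles at 175 µM and needs about 350 µM for immediate clearing. Evidence is sparse and varies among labs, so test Sordaria directly. Make a 33 mM DMSO stock and mount a fluorescent tubulin strain in roughly twofold steps from 30 to 350 µM, matching solvent in controls. Refilm at the lowest dose that removes bundles within your imaging delay. Only runs in cleared cells support your claim.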